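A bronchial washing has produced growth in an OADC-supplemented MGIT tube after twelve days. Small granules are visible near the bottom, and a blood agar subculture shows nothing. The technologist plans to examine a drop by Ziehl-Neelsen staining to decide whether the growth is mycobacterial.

The bacilli available to see equal those deposited multiplied by the fraction surviving the rinses. With albumin and heat alone, that fraction is low, so even good growth can read negative. Raising it requires an adhesive, and UV-C makes one from the broth's own albumin.

Therefore, air-dry a thin smear, heat it at 65°C for 2 hours, and then irradiate it uncovered, facing the lamp. Allow 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under a closed cabinet's germicidal lamp. Stain normally, handling the slide as infectious.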